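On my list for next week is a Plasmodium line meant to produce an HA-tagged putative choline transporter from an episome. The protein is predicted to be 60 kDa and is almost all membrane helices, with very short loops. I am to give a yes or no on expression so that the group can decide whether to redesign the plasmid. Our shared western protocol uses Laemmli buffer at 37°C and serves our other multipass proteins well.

A yes will be easy, but a no needs more than the shared protocol. In Plasmodium lysates, a very hydrophobic protein can be absent from the blot after 37°C treatment and present after room-temperature incubation, even where other multipass proteins give good bands. Behind that is only bench experience with one protein, with no split-sample comparison. Still, one more tube is trivial next to a new plasmid, so I will plan for it.

I will lyse the tagged line and an untagged control with protease inhibitors. Because DNA makes unheated samples viscous, I will digest with DNase I for 30 minutes at 37°C. That warm step is workable, and it comes before any sample buffer is added. I will reserve some of each lysate and process the rest normally. If I get my band, the answer is yes and the protocol stays.

If I do not, the reserved lysate gets the step that matters. I will add an equal volume of 2X Laemmli buffer (4% SDS, 20% glycerol, 125 mM Tris-HCl pH 6.8, 10% β-mercaptoethanol, 0.02% bromophenol blue) and leave it at room temperature, beginning with 45 minutes. Then I will run, transfer and probe as usual.

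I must not look only at 60 kDa. Membrane proteins can migrate about a fifth smaller than predicted, so a faint band near 48 kDa counts if the untagged lane lacks it.

Should the band remain missing, I will divide one fresh lysate between the two temperatures and load equal amounts on one gel. I will adopt room temperature if it wins repeatedly, and use either if both work. If neither does, I will check transfer, verify the construct and look for expression by immunofluorescence.

For next week, I am labelling the reserve tubes now and asking the group to postpone any redesign until a room-temperature aliquot has been blotted.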